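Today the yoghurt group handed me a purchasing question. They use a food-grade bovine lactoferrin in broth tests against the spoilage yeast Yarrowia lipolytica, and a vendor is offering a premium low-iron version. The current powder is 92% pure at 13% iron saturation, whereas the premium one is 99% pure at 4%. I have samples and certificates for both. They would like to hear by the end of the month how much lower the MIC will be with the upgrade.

On paper, free capacity rises from 0.92 × 0.87 = 0.80 to 0.99 × 0.96 = 0.95. That is too little to show reliably in doubling dilutions, and it leaves out something much larger. If the cheap powder carries antifungal lactoferrin fragments and the premium one is intact, the upgrade could be about 16 times weaker despite holding less iron. I should promise no improvement yet.

Fragment content comes first, then. I need a normal SDS-PAGE lane of 2 μg and an overloaded lane of 100 μg for each sample, backed by MALDI-TOF. A light lane alone could make both look clean. Extra bands around 15, 20–30 or 50–60 kDa would shape my forecast more than either certificate.

Switching vendors changes source and iron together, so I have to pull those apart. Each powder needs an untreated, a stripped and a loaded version. Stripping takes one day of dialysis in pH 3 citrate followed by one in water. Loading takes two irons per protein as ferric nitrilotriacetate, with dialysis afterwards.

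Volumes will drift, so I need fresh protein readings before dosing. I also need ICP-MS iron values. Dividing moles of iron by twice the moles of lactoferrin and multiplying by 100 gives percent saturation.

I can then plate all six versions on the same day, in the same broth, with one endpoint and a top concentration of 1,024 μg/ml. Versions of one powder tell me what iron does. The two stripped samples tell me what the source does. I will call a one-well shift inconclusive.

Our powder may stay active after dialysis and fail after loading. Neither outcome would dismiss fragments, which can be retained and whose release iron may hinder. Their role is still unproven, though, and a controlled digest of intact material would test it. My report should say that the expected gap comes from very few products and that yoghurt may behave differently from broth.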